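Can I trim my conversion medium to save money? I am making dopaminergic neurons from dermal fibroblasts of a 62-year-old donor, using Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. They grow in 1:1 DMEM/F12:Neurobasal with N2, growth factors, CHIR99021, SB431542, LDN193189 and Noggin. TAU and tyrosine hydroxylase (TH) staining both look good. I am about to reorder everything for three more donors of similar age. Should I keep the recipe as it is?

Yes, keep it. The case for dropping those additives arises when the starting cells are human stem-cell-derived glial progenitors. In them, CHIR99021 reduces TH efficiency, and B27/Neurobasal with only growth factors and the doxycycline inducer works far better than NDiff227 with the full cocktail. Their closer kinship to neurons might explain this, although that idea is untested.

You are starting from adult skin fibroblasts, which need the chemical help. Taking away the cocktail would sharply cut the number of neurons, and taking away just CHIR99021 would lower TH efficiency. Your N2-supplemented base also suits these cells, and there is no need to add valproate.

Reorder CHIR99021, SB431542, LDN193189 and Noggin, and convert the next three lines on your existing schedule. For each donor, record TH-positive cells per well and their fraction among TAU-positive neurons, as lines can vary. If your project depends on function, measure potassium-evoked dopamine release separately, because fibroblast-derived neurons can stain well for TH without releasing a detectable amount.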